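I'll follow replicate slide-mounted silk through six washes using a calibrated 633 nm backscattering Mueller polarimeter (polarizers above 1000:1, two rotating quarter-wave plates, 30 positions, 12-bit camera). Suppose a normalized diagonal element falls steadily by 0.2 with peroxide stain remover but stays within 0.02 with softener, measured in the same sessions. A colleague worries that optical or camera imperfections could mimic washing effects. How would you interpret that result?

My first question is how much error the instrument could supply. Polarizer leakage at 1000:1 is about a tenth of a percent in intensity, and 12-bit quantization is similarly small in a well-exposed image. Wave-plate retardance and alignment errors matter more, but after calibration, with 30 positions constraining 16 elements, I would roughly expect residuals of 0.01 to 0.03. I need about ten times that, growing with each wash. Drift should also affect the softener samples measured in the same sessions, yet they stay within 0.02.

Could the camera treat the groups differently if peroxide changes the silk's brightness? Normalization cancels a simple intensity change, leaving clipping or an uncorrected dark offset as possibilities. To produce 0.2, I would need substantial saturation or a background that is a sizeable fraction of the signal. Either would be obvious in the raw frames, and neither is likely with ordinary exposures.

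I also wonder about repositioning, because silk is birefringent and some diagonal elements depend on fibre orientation. But a shift this large would take roughly several degrees of rotation or more, accumulating consistently across the peroxide replicates while sparing the softener slides. Ordinary placement errors would instead give scatter in both groups.

I would interpret the fall as a real, cumulative change in the silk's polarization response caused by the stain-remover treatment, with softener having little or no effect on that element. Altered fibre structure or surface scattering is plausible, although one element cannot establish the chemistry or single out peroxide from the other ingredients. I would decompose the full Mueller matrices already collected to see whether the change is mainly depolarization or retardance. Optical and camera imperfections are not a credible explanation for a selective trend of this size.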